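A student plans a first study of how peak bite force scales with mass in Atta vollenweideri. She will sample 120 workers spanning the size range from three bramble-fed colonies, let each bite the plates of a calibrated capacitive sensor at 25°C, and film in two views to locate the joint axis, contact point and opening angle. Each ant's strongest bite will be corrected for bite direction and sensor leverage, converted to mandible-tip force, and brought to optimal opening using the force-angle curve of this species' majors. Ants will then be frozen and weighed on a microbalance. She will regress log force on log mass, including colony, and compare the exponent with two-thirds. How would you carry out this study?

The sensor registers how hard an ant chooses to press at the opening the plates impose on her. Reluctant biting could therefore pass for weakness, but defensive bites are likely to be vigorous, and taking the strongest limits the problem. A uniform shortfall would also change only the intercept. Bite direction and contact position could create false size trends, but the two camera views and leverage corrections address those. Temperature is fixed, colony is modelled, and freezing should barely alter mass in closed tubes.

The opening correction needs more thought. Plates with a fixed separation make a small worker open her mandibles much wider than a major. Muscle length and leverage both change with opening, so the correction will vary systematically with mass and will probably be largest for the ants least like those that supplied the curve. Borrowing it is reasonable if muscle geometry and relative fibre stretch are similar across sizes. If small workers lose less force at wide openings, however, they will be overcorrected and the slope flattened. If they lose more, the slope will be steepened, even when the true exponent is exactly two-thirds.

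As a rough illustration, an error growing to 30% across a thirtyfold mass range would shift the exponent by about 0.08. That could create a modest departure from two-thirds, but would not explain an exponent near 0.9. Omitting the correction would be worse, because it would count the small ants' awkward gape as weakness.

Yet that holds only if a wide gape really is awkward for a small ant, and the 30% is an illustration rather than a limit. Does force peak at the same angle in all workers? Their head proportions differ, so the opening at which fibres reach their best length could differ too. If small workers peak wider, they might be nearer their optimum on these plates than the majors are, and the borrowed curve would push the exponent the wrong way. Comparing ants at matching angles would not settle it, because equal angles could lie at unequal distances from their peaks. She needs to locate the peak at each size.

I would run the study with one change. Within each of five or six size classes, she should record bites at about five plate spacings in random order, spanning enough angles for force to rise and fall. She should fit each class's curve, check how its optimum varies with mass, and use those curves to obtain peak tip force before fitting the exponent and comparing it with two-thirds.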